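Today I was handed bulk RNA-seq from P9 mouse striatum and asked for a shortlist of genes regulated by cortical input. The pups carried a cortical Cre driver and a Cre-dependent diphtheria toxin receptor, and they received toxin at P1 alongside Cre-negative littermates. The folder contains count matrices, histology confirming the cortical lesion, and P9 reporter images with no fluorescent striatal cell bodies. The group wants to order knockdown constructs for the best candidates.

Before ranking anything, I need to know whether the toxin killed striatal cells directly, because their transcripts would masquerade as input-dependent genes. The P9 images cannot settle that. Recombined cells can lose detectable fluorescence, and a trace of receptor is enough to kill them.

My first request is therefore reporter sections at P1, with every dim striatal population marked as a suspect. I also want death and microglial stains for each day through P9, since a wave around five or six days after injection could be over by collection. That timing is thinly supported and comes from another driver, so I won't skip days.

I'll count striatal cell types in fixed-width strips as 100 × ablated / toxin-treated Cre-negative control, taking types unlabeled at P1 as specificity controls. Markers of depleted suspects go on hold, although lost input might contribute to their depletion.

If suspects turn up, we need a cortical lesion made without the driver and a separate ablation of the suspects alone. I'll recommend constructs for genes that change after the former and hold steady after the latter.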